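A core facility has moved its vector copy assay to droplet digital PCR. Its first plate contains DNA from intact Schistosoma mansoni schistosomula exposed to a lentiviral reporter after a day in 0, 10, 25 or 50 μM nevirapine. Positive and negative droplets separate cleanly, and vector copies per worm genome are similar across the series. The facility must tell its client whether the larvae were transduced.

Provirus measurements from intact schistosomula can remain level, or even rise, under antiretroviral treatment although the vector has integrated. Counting droplets improves precision but does not change this biology. A flat series is therefore the expected result, and calling it a failure could discard a successful experiment. Substituting AZT or an integrase inhibitor is no dependable remedy. The cause is unknown, although poor drug activation cannot explain the result with nevirapine, which requires none.

The facility should request evidence that is independent of drug delivery.

1. Split DNase-treated vector into matched doses and hold one at 65°C for two hours. Expose larvae to each, and count early and late vector cDNA after 24–48 hours. The heated dose should read close to background.

2. Preamplify from the vector to abundant worm retrotransposons with two independent anchor sets. Quantify vector copies, diluting enough to avoid saturating the droplets. Divide preamplified copies by those in equally diluted, unamplified DNA. This ratio should be clearly higher with active vector.

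3. Sequence junctions, retaining reads with the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Remove duplicates and merge sites within 250 bases.

4. Count separately the junctions where the terminal CA of the long terminal repeat directly joins host DNA. Expect roughly one in ten, and possibly far fewer, to carry this integrase signature. The others may include recombination or library artifacts.

Report transduction when heating abolishes the signal and authentic junctions are present. Both are needed, because heating alone cannot exclude DNA carried in by intact particles. If either test fails, suspect plasmid or unintegrated DNA. Droplet totals establish neither intact provirus nor expression.

Evidence for the drug insensitivity is narrow, and modest inhibition remains possible. Running the same stocks in mammalian cells will check the reagents, though it cannot show that they act inside worms.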